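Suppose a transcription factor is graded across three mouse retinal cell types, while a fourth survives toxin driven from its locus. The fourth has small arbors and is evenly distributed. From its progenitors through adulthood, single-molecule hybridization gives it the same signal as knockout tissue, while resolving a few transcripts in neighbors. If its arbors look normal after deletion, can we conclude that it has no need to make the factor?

Classifying cells by survival invites caution, since an assay with an additional hurdle loses the positives that cannot clear it. Bacteriophages, for example, may reproduce in a host without spreading far enough through agar to leave a visible plaque.

For ablation to mislead in this way, the survivors must express the gene weakly. Certain melanopsin cells do so with Brn3b: they escape the toxin, probably because the dose is sublethal, yet shrink like their higher-expressing relatives after deletion, and entrainment to light weakens.

Here, however, transcripts are assayed directly throughout development, by a method that detects sparse expression in adjacent cells. The fourth type has none to lose. Accept the ordinary conclusion that it does not need to make the factor, and report the normal arbors as the expected result.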